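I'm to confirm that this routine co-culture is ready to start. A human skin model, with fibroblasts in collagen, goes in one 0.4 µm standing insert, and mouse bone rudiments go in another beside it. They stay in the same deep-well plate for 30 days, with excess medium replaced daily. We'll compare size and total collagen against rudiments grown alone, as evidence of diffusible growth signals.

Competition for nutrients comes to mind first, but daily feeding in excess should prevent it. I'm less comfortable that the conclusion rests on living cells staying where we put them, and nobody is scheduled to look. Wandering cells bring their own bulk and go on making matrix. A fibroblast sheath would make a rudiment larger and more collagenous, and we'd mistake that for a response to diffusible signals.

Skin-model fibroblasts can enter an adjacent insert and envelop specimens as early as day 21, despite the fine membranes. Their path is unknown, and experience elsewhere is inconsistent, so I should test for it here.

I'll add weekly inspections, empty inserts beside some skin models, and spare wells for fixation in weeks two and three. We'll photograph rudiments in place and test them, outer layer and all, for a human marker alongside source tissue and unexposed rudiments. That should expose any newcomers. Unless we verify separation, the report must say that contact was not excluded.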